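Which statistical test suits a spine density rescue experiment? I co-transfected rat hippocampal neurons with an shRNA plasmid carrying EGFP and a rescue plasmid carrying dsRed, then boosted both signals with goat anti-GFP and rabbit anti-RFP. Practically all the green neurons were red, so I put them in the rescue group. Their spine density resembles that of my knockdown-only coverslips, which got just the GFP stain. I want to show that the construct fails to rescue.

A test run now could declare failure in neurons that never received the rescue plasmid. Certain rabbit anti-RFP antibodies recognize EGFP too, making knockdown-only cells look double-positive while dsRed-only cells look normal. How often this happens is unknown, so check your reagent. Put spare knockdown-only coverslips through the full two-antibody stain, using your experimental imaging settings. If they turn red, your group assignments are unreliable, and you should restain with a combination that leaves this control red-negative. Compare spine densities only once you know which neurons really express dsRed.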